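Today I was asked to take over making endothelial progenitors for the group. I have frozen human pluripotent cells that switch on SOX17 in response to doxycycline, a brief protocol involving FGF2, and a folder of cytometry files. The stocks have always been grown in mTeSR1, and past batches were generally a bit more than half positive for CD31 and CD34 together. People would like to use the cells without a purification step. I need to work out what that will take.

My instinct is to leave the stem cell culture alone and tinker with induction. But that would preserve what may be the largest handicap. Cells that have spent several passages in albumin-free E8 can convert at something like 90%, and pushing FGF2 higher does not bring unadapted cells up to that. So my schedule has to start a couple of weeks before day 0.

I will thaw with Y-27632 overnight, let the cells settle in mTeSR1, and then move a portion into E8. I will allow three passages before freezing or inducing anything from it. That number is a practical guess, since nobody has established a minimum.

How sure am I? The advantage comes from one embryonic line in one lab, and albumin is only a suspect. I should therefore keep a sister culture in mTeSR1 and treat both identically through to harvest.

For day 0, I need Advanced DMEM/F12 with GlutaMAX, ascorbic acid and no less than 500 ng/mL doxycycline, which stays on for at least four to five days. On day 2, I will dissociate and replate more thinly. I must not skip this, as very few cells may convert otherwise. FGF2 goes in that day at 25–50 ng/mL and remains until collection. SOX17 alone yields little CD31, and VEGF or EGF will not stand in for FGF2.

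I will sample days 5 through 8 for CD31/CD34 co-staining and VE-cadherin, with no-doxycycline and no-FGF2 controls, and pick my harvest day from those plots. Without CD31, I could mistake partial conversion for success.

Anyone wanting longer cultures will get cells in EGM-2 plus SB431542, with a warning that CD34 fades during maturation while CD31 and VE-cadherin stay. Before handing them over, I will check acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. I cannot promise perfusable vessels from those tests.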